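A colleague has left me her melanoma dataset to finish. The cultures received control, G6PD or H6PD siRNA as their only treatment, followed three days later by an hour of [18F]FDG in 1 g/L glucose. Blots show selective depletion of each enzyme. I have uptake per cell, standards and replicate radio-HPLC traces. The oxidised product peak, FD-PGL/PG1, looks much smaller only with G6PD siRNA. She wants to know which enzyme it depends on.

Most people would start by comparing each knockdown with the control and crediting the enzyme whose loss shrinks the peak. Is there any reason for me to do otherwise?

The trouble I know of comes from using drugs as stand-ins for enzyme loss. DHEA and G6PDi-1 inhibit glucose-6-phosphate oxidation, yet can push FDG uptake and FD-PGL/PG1 upwards. Her cultures received only siRNA, with each enzyme depleted separately and the tracer measured in intact cells. No inference rests on an inhibitor, so I can make the straightforward comparison.

I will match peaks to the standards, retain those reaching five times background, and combine the lactone with its acid. Dividing that area by the sum of all retained areas gives the fraction. Multiplying by uptake per cell estimates the amount.

If both fall consistently with G6PD depletion alone, I will write that the product depends mainly on G6PD in these cells. Results elsewhere are mixed, so I will add that anyone using another line or medium should repeat the knockdowns there.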